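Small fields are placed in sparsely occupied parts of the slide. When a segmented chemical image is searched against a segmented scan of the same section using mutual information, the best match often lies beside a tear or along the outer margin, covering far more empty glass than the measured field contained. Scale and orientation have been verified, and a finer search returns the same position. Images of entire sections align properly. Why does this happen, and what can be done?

Mutual information (MI) rewards any predictable pairing of labels, including tissue with glass, so a clean edge can outscore the true match even when glass has its own class. Whole sections escape because their outlines constrain the fit.

1. Make tissue masks for both images, using unnormalised chemical intensities.
2. Maximise restricted mutual information, which penalises tissue paired with glass: MI + m·log(1−α) + b·log(1 + αm/b). Here m is the fraction of pixels empty in exactly one image, and b in both. Start with α = 0.25, use one log base, and omit the last term when b = 0. Keep glass pixels in the calculation, since shrinking the overlap can inflate scores.
3. Reject positions where the masks disagree over more than about 10 to 15% of the field, tuning this on a known match.
4. Inspect the best five distinct positions against anatomical landmarks.

If the result remains ambiguous, search within about 200 µm of a position estimated by eye or from stage coordinates. In future, record a quick, coarse image of the whole section in the same session to anchor the small fields.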